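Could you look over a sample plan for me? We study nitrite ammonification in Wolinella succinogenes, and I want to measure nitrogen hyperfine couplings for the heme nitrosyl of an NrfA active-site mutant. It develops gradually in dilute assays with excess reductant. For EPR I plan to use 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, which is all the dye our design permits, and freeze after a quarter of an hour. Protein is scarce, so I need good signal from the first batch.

Add about 30 equivalents of an NO donor after reduction, and allow roughly ninety minutes overall. If your nitrosyl loses NO, turnover will exhaust the dye and may leave half or more of the sites empty. Excess NO favors rebinding. The wait matters because mutants can convert slowly, probably as proximal ligand dissociation draws reduction onward.

Incubate your mixture for 30 minutes in anaerobic 50 mM HEPES, pH 7, and freeze a portion for comparison. Bring the remainder to 1.8 mM DEANO from a 20 mM stock in anaerobic dilute NaOH (pH at least 11), accounting for dilution. Leave it capped for 60 minutes and freeze it without air exposure.

These conditions may not transfer exactly to your enzyme. Try the same ratios first with 10 µM protein in a capped 1 mm cuvette, and adopt the time when the heme spectrum settles after donor addition.

Finally, count spins against Cu-EDTA near 100 K without saturation. Simulate both five- and six-coordinate forms when extracting couplings, and be cautious about calling either a catalytic intermediate.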